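Dear student,

A plant physiologist would naturally assume that measuring flashes are harmless, since they add so little to the day's light. Yet in cold, brightly lit Arabidopsis, flashing more often than hourly can depress photosynthesis, possibly because chilled leaves repair damage slowly. The harm then passes for cold injury.

Yeast biologists put similar trust in a tagged fragment used to trace clumps of the protein Sup35. Added to normal and mutant strains alike, it can erase a real difference in clump size, perhaps by attracting proteins that break clumps up. In both fields, the apparent effect of a condition depends partly on the tool used to watch it. Now consider your project.

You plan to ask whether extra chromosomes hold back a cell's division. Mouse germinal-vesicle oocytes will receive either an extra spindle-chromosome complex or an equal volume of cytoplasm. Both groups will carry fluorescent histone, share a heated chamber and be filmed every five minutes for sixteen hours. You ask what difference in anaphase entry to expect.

Every number will come from living cells under observation, half of them carrying an added burden. A burdened system may tolerate measurement less well, so equal exposure need not do equal harm. Your filming corresponds to the flashes or the tracer, and your transfer to the cold or the mutation.

Expect fewer anaphases after transfer, but much or all of that gap may depend on filming. Unlike the yeast tracer, imaging appears to enlarge the difference here, possibly through light damage to the extra labelled chromatin, though the evidence is thin. You could end up describing an arrest that doesn't occur away from the microscope.

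Split both groups from each batch into filmed and unfilmed halves, matching reporter injection, fusion, medium and timing. Score polar bodies in all four together, and confirm segregation with chromosome spreads. This is especially pressing if filmed controls fall below your usual incubator maturation rate, although healthy controls don't clear the method. Credit the transfer itself only with the deficit that remains in oocytes you never filmed.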